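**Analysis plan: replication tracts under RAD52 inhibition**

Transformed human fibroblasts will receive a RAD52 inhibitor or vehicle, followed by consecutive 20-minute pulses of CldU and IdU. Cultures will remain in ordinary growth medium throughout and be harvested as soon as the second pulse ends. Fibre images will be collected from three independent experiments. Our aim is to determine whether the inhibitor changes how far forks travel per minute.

The usual first choice is to spread the DNA directly and divide tract length by pulse time, and that is appropriate here.

Direct spreading can mislead when RAD52-impaired cells are held in hydroxyurea to test fork protection. Degradation during the arrest may spare one labelled strand, which goes on staining until S1 nuclease removes it. Our cultures undergo no arrest after labelling, and the quantity we want is distance travelled. We will therefore omit S1. By cutting at any daughter-strand gaps, it could make forks seem slower than they were.

A scorer blinded to treatment will measure IdU segments that adjoin a CldU segment, excluding tangled fibres and those leaving the image. Speed in kilobases per minute will equal length in micrometres multiplied by 2.59, the customary factor for spreads, and divided by 20.

We will calculate one median per condition in each experiment and report the mean paired difference with its confidence interval. The experiment will be the unit of replication, and conclusions will be confined to fork progression.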